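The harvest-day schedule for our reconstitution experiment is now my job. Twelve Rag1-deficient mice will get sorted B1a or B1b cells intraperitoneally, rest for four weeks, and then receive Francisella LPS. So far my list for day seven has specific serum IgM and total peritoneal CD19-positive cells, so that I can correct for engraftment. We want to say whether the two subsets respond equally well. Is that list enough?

A titer comes from whichever cells secreted antibody in that mouse, and B1a recipients can come to hold both subsets while making about as much specific IgM as B1b recipients. Dividing by CD19-positive cells won't separate their contributions. Not every lab sees this, so I'll add CD5 to a B1 panel and calculate both subsets per mouse as live lavage cells × subset fraction of live cells. Unchanged phenotypes will let me compare groups directly. With mixed recipients, I'll describe each transfer group's response and leave the antibody's source unassigned, whichever subset dominates.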